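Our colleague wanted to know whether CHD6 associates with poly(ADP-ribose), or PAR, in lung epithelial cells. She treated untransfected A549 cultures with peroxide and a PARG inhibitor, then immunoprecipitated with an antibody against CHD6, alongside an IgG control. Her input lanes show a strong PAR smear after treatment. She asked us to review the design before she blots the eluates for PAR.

This design can give a false negative when the bait is overexpressed and suppresses PAR production. Excess CHD6 does that, even with PARG inhibited, leaving little polymer to co-precipitate. In that case, one captures the protein from extracts on biotin-PAR beads. Her cells, however, contain only their own CHD6, and the inputs show plenty of polymer. She should go ahead and blot the eluates for PAR and CHD6. Enrichment of PAR over the IgG control would support association, although another protein could bridge it.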